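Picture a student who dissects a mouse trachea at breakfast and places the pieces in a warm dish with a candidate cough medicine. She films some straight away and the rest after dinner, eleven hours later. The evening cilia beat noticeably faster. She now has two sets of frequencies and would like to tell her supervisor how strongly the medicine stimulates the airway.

Numbers like hers come from the drug and the bath acting together. Leave glucose out, and cilia slow down. Give them just 150 millimolar sodium chloride, 4.15 millimolar potassium chloride and 10 millimolar glucose at 37.5 degrees Celsius, and they last twelve hours with no calcium, magnesium or buffer added. But they also get about a third faster on their own! So she should repeat the experiment in that solution, comparing against undosed pieces from the same mouse at the same hour. The evidence is modest, so she should pilot a full day first.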